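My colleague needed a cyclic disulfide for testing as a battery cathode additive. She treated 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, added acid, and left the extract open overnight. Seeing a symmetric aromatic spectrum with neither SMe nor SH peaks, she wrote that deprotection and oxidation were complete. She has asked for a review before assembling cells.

The assignment is premature. These conditions can eject one sulfur and give mainly the dibenzothiophene, which would show every feature she lists. She should count sulfurs by accurate mass with soft ionization: the disulfide lies 30.047 below the precursor, and the dibenzothiophene lies 62.019 below it. Meanwhile, a narrowly split signal above about δ 8 in CDCl₃ would suggest the bay protons of the flat, closed ring system. Precedent is sparse, so her own measurement must decide, and the cells should wait for it.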